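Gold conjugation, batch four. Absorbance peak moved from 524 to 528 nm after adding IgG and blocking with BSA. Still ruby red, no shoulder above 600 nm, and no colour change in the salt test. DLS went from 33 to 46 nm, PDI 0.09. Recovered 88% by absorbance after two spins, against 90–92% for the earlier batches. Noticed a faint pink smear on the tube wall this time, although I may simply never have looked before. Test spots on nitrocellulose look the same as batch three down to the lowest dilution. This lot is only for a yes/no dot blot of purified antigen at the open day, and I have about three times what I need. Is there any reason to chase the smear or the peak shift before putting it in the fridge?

No, put it in the fridge. A 4 nm red shift is what you expect when protein coats gold and raises the refractive index at the surface, and the 13 nm increase by DLS fits a layer of IgG and BSA. The ruby colour, low PDI, absence of a shoulder and passed salt test all point to a well protected, unaggregated conjugate.

The faint smear is most likely a little gold that stuck to the plastic during spinning, which is common. Your 88% recovery is within ordinary handling variation of the earlier batches, and the spots show that it works just as well.

Keep it at 4 °C, tightly capped and dark, in your usual storage buffer with BSA. Avoid the back wall of the fridge, since freezing can aggregate it. If it settles, gentle inversion should bring it back. The day before the open day, run one strip with the actual antigen, membrane and buffers, then dry it and keep it as a spare to show visitors.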